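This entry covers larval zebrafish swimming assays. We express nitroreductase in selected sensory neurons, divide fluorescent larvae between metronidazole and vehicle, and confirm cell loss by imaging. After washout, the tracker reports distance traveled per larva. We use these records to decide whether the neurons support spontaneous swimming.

1. Keep nontransgenic clutchmates and give them both treatments, to reveal drug effects.
2. Record undisturbed larvae alongside a known sluggish control, to verify sensitivity.
3. Compare vehicle-treated carriers with vehicle-treated noncarriers first. If expression alone impairs swimming, both carrier groups could match because both are defective.
4. If carriers start slow, try another line before accepting a null. Otherwise, subtract the noncarriers' drug response from the carriers'.
5. Check every line yourself, because this precaution rests on mixed evidence from worm miniSOG and may not apply to fish.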